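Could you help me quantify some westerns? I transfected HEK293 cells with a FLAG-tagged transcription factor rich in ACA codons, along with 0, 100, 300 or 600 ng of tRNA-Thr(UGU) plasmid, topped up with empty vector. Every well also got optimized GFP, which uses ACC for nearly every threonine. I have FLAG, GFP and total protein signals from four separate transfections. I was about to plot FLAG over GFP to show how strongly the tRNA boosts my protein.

Optimized GFP itself goes up when HEK293 cells get extra tRNA-Thr(UGU), even though ACC is conventionally assigned to another tRNA. Threonine tRNAs are scarce in these cells, and a modified wobble uridine may read ACC, although that idea rests on analogy with yeast. Your plot would therefore understate the boost. If FLAG rose fourfold and GFP doubled, you would see only twofold.

1. Make total protein your denominator. At each dose, calculate (FLAG/total protein) divided by the same quantity at 0 ng. This is the change that matters most, and you already have the data.
2. Repeat the calculation for GFP and plot it beside FLAG as a result in its own right. Expect a rise, but take its size from your blots.
3. Average your four transfections, since total protein cannot correct for delivery. Measure plasmid uptake if you suspect it varies with dose.
4. Run the series with GFP but no transcription factor, and again with an unrelated tRNA. These show whether your protein influences GFP and whether the effect is specific.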